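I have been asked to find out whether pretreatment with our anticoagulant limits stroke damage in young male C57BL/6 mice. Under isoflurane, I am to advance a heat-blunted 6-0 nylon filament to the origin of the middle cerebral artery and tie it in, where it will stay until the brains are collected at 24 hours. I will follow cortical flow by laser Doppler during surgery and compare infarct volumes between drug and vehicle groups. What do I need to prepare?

An anticoagulant paired with plain nylon makes me stop and think about the controls. When such a filament comes out after an hour, cortical flow climbs back to around 85% of baseline without treatment, so a useful drug has little chance to show better reflow. That is when I would coat the filament with collagen, which keeps recovery down to about a third.

But my filament stays tied in until tissue collection. With no withdrawal, there is no rebound through a reopened artery to mask a benefit. Coating exists to leave a deficit after the filament is removed, so it has no job to do in this experiment.

What I do need is a dependable occlusion in every mouse. I will take a stable Doppler baseline, check that insertion brings the signal below 20% of it, and secure the filament so that it cannot slip. I will also randomize treatment and have the infarcts measured blind. I am going ahead with our standard filaments.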